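When fitting isotope patterns of proteins or peptides near 100% ¹³C/¹⁵N enrichment, it is natural to edit the abundances in MATLAB's isotopicdist and blame any mass mismatch on the instrument. Yet the simulator can be the larger source of error, misplacing peaks by more than 5 ppm for peptides and 15 ppm for intact proteins, although this error is not well documented. A well-calibrated 12 T FT-ICR, by contrast, measures fully labeled ubiquitin within 1 ppm.

A possible, unproven explanation is that isotopicdist's Fourier window, point count and monoisotopic mass are tuned for natural abundance, though the abundance edit itself could instead be responsible. The simulator appears fine at natural abundance, but the enrichment at which trouble begins isn't established. Don't assume that other simulators or retuned settings are safe.

Small mass errors matter because trading ¹³C for ¹⁵N preserves the envelope's shape while slightly shifting its centroids. At a 5 ppm matching tolerance, many enrichment pairs fit about equally well, and a wrong pair can beat the true one. Even 2 ppm leaves a wide range. At 1 ppm, the minimum is sharp and recovers natural abundances in intact ubiquitin to about 0.1 percentage point for ¹³C and 0.2 for ¹⁵N. Use 1 ppm for labeled samples too, with spectra calibrated to that accuracy.

1. Simulate your formula at 100% enrichment and compare the lightest peak with the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Then compare your centroids with those from js-emass, a direct centroid calculator, at your working enrichment.
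2. Once the simulated masses are verified, grid-search both enrichments in steps of 0.1 percentage point. Match peaks within 1 ppm and minimize the root-mean-square intensity error.
3. Prefer large, intense peptides and distrust minima at the grid edge, where weak peptides can converge.

With js-emass, this fit works on FT-ICR spectra of uniformly labeled, roughly 99% enriched ubiquitin from E. coli, both intact and for most tryptic peptides. Performance on Orbitrap and time-of-flight instruments isn't established. Unevenly labeled samples, such as doubly labeled IgG1 Fc peptides from yeast, give no single good fit even with js-emass, so report a range of enrichments for them.

If both comparisons in step 1 agree well within 1 ppm, keep your simulator and look for the mismatch in the measurement or sample. If either is off by about 1 ppm or more, switch to js-emass and repeat the 100% check before blaming the instrument.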